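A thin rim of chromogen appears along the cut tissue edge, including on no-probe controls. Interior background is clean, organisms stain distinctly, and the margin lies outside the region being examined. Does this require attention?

No, this is a common edge artefact, and you can read the slides as they are. Cut margins tend to trap detection reagents and dry slightly faster than the rest of the section. The rim's presence on the no-probe controls shows that it isn't probe binding, and the clean interior and distinct organisms show that the assay is working where you need it.

Keep the protocol unchanged and note the rim as nonspecific edge staining. If you use image analysis, exclude the same width of margin on every section.

It would only deserve attention if it spread inward or you needed to examine the margin itself. In that case, make sure the reagents extend a few millimetres beyond the tissue and keep the sections wet between steps.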